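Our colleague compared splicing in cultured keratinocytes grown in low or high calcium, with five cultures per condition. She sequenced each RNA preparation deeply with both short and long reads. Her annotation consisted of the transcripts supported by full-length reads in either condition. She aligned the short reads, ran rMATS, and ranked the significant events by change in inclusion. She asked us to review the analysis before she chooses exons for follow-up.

The ranking can be used as it stands. Extra checking is needed when an annotation contains isoforms that the samples lack. Because rMATS builds events from the annotation, such isoforms can lengthen the significant list with both real events and nonexistent ones, some of which pass a strict P cutoff. Here, every annotated transcript was seen at full length in the same RNA, so the paths drawn from those transcripts are known to exist. She should apply her usual false discovery rate and effect size thresholds and go on to choose her exons.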